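You might think that the mouse brain extract with the strongest soluble amyloid signal holds the most small aggregates. Yet spin harder, and the top-ranked strain can drop to the bottom. Its loose plaques probably shed large fragments that stay afloat at moderate force and sediment at high force.

The general point is that when samples respond differently to a processing step, their ranking partly reflects that step. Repeating the procedure just reproduces the distortion. Keep that in mind for this design problem.

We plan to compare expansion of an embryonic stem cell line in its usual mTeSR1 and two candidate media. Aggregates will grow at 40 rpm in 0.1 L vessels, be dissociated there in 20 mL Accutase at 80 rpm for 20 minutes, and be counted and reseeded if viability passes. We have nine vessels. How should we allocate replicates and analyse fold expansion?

Before doing any statistics, ask what the numbers have been through. The media are our mouse strains, and the stirred digest is our centrifuge. If cells from one medium break more readily, its expansion will read low in every replicate, perhaps with beautifully small error bars.

And a stirred harvest in a new medium really can lose around half the cells, with viability still in the eighties. The same digestion without stirring gives many more, so shear is probably responsible.

Use three vessels per medium, then, but get two counts from each. For the first, draw 3 mL before the aggregates settle, pellet it, digest unstirred in 1 mL Accutase for 20 minutes, and count in triplicate. Scaled to the vessel, that measures growth. The second is the harvest total, which you divide by the first to get recovery. Analyse them separately, set your recovery limit from the mTeSR1 replicates, and require both to hold for at least three passages.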